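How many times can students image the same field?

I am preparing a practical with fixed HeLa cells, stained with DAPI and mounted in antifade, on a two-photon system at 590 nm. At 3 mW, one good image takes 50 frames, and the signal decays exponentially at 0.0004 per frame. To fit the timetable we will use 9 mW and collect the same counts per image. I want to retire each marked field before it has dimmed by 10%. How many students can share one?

Plan on two, possibly three. The answer depends mostly on how fading scales with power. The common cubic assumption gives 27 times your present rate, which allows only nine frames and suggests one student per field.

Fixed DAPI in antifade near 590 nm appears to bleach with an exponent above 1 but no higher than 2. Tripling power should raise your rate 3–9 times. Take the upper end, k = 0.0036 per frame. A 10% loss then allows −ln(0.9)/k, or about 29 frames.

Signal rises with an exponent near 1.7, so each image needs 50/3^1.7, or about eight frames. Allow ten, because saturation may begin around 7 mW. That gives two or three complete images, with focusing taken from the same allowance.

Those exponents have only limited support, so check before printing the schedule. On fresh fields of your class slides, measure k and signal per frame at 3, 6 and 9 mW, correcting for laser drift. Recalculate with the measured values, and inspect one field after its full allocation for dimming and damage.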